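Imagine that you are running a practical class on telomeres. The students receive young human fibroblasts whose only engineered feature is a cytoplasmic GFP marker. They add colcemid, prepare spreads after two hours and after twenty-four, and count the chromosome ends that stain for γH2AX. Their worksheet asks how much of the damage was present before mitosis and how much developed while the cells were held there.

The standard answer takes the two-hour count as inherited and the subsequent rise as mitotic, and its weak point is that it trusts a clock. Telomeres ordinarily withstand about four hours of arrest before losing protection. Change a single residue in TRF2, and that interval can apparently shrink enough for mitotic foci to turn up in your first sample. You would then blame interphase for something that happened afterward. That is why anyone studying a shelterin allele should also count foci in untreated interphase nuclei.

Now, what did we give the students? Their cells carry GFP in the cytoplasm. TRF2 and the rest of shelterin are untouched, so we can expect the normal timing, and two hours is comfortably inside it.

So let them do the simple arithmetic. They average the positive ends per spread at two hours and enter that as their estimate of damage brought into mitosis. Then they take it away from the twenty-four-hour average and enter the remainder as damage caused by arrest. Those two harvests answer the worksheet.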